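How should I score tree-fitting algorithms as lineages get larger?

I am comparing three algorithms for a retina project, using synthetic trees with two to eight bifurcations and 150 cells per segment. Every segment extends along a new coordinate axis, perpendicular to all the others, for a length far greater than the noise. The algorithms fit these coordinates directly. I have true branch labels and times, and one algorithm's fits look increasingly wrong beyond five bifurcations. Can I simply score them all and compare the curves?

Score every tree against its true labels and compare the curves across the full range, just as you propose. Your construction supports that reading.

The time to hesitate is when the simulated data stop resembling their own tree. In Splatter's paths mode, for example, new branches are free to wander back towards earlier ones. Non-adjacent segments then end up close together more often as the tree grows, and algorithms differ in how easily they are fooled. Squeezing a large tree into two or three dimensions can do similar damage. In those cases you would measure the overlap, limit the main comparison to well-separated trees, and try a second simulator.

You gave each segment its own perpendicular axis. Two segments that do not meet are therefore separated by at least the length of an intervening segment, which is much greater than your noise. You also fit the coordinates directly, so no embedding can erase that gap. There is nothing to filter out, and the usual procedure applies.

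1. Calculate normalized mutual information between the true and inferred branch labels for each tree. It drops both when an algorithm fragments a branch and when it fuses different ones.

2. Take the cells on the longest true route from root to tip. Staying on one route avoids comparing the order of cells on parallel branches.

3. Among those cells, count the pairs placed in the correct order, C, and the pairs reversed, D. The ordering score is gamma = (C − D)/(C + D).

4. Plot both scores against bifurcation count, showing the spread over random seeds. Your fixed 150 cells per segment already keeps sampling density comparable.

If the scores confirm what you see beyond five bifurcations, report that the algorithm struggles with larger trees under these conditions, and describe the construction so that readers know what was tested.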